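A measurement that responds to two things can flatter whichever group has more of the irrelevant one. Disease genes, for example, look distinctive in maps of protein interactions when compared with random genes. But they cluster in biological functions with unusual connections of their own, and comparison with genes of similar function usually narrows the gap.

Likewise, lung cells grown in air cover themselves with liquid, and some lines make a much deeper layer than others. Nanoparticles possibly take longer to cross it, making the cells themselves seem slow at transport. Both comparisons risk assigning a background difference to the subject under study.

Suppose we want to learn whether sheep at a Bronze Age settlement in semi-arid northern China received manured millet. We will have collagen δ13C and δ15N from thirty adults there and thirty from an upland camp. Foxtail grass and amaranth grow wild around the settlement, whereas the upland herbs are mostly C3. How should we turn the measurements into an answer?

The flocks also differ in background, which can move a score unaided. Wild C4 intake takes the place of gene function or liquid depth, and could raise both isotope values in the settlement's sheep, suggesting manured millet where none was fed.

Start by calculating what weeds alone would do. The region's wild C4 herbs average about 2.3‰ higher in δ15N than their C3 neighbours, spanning roughly 1–5‰ by species. Other laboratories' results are mixed, so check plants growing together on unmanured local ground. Then multiply the offset by the difference in C4 intake inferred from δ13C. At 2.3‰, fifty percentage points more C4 adds about 1.2‰. Subtract that, carrying the uncertainties through, and consider manure only if a clear excess survives.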